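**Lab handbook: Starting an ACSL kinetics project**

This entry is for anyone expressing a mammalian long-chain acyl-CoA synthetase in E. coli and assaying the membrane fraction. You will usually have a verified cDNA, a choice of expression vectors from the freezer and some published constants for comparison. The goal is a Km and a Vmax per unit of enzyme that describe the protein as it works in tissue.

Tag the N-terminus and leave the C-terminus native.

1. Put a stop codon directly after the last native residue. Even a short C-terminal tag can cut activity about tenfold relative to N-terminal tagging, as with human ACSL6.
2. Express an untagged control and any inherited construct separately. Impaired enzyme still gives respectable curves, so only comparison exposes it.
3. Compare background-subtracted rates per enzyme using one anti-ACSL antibody, and trust untagged values if they differ. Experience elsewhere is mixed, so test your own isoform.
4. Look up the constructs behind published constants, because C-terminally tagged ones may not reflect native kinetics.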